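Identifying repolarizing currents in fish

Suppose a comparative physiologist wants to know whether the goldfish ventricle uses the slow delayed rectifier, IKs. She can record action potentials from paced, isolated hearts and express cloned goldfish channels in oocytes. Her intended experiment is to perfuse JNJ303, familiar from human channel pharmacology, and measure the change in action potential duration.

A quick reading would assign any lengthening to IKs, possibly crediting the wrong current. In adult zebrafish, 10 µM JNJ303 delays early repolarization, although expressed zebrafish Kv7.1/KCNE1 is at least a thousandfold less sensitive than the human channel and is barely blocked. The drug probably has another target, though block of native KCNE1-poor channels has not been excluded. In goldfish, this mismatch is something to check for.

The first protocol to try uses chromanol 293B, which does block the zebrafish channel. Suppress IKr with 10 µM E4031 for 30 minutes and record a new baseline. Keeping E4031 present, add 100 µM chromanol and record every 10 minutes for half an hour. Parallel hearts receive either drug alone.

Measure duration at 25% and 80% repolarization (APD25 and APD80). Their difference estimates phase 3, where chromanol acts in zebrafish. There, its small percentage effect on APD80 appears to double under E4031, a statistically unconfirmed pattern. Absence of an effect does not exclude IKs.

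Finally, voltage clamp goldfish Kv7.1, with and without KCNE1, across 0.01 to 100 µM blocker. Assign the response to IKs when enhancement, late delay and channel block coincide, and otherwise leave it unassigned.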